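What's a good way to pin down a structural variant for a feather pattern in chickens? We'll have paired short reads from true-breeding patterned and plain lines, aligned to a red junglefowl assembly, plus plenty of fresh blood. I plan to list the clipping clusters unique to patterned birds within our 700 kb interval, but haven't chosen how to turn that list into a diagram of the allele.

Your list will record where reads fit best in a bird that may lack some of their sequence. With the original missing, a brief resemblance elsewhere can attract them, and the fit ends abruptly where that resemblance does.

Extra DNA in the patterned line could thus create a cluster on a distant, intact repeat, and your diagram would span far too much chromosome. This happens in cattle, so it is worth checking in chickens.

However sharp and line-specific a cluster is, draw no breakpoint until you have sequenced through it. Use long-range PCR and long reads at every site in both lines, priming in well-aligned flanks and allowing for several extra kilobases. Sites matching the reference in patterned birds are probably intact. Add the recovered allele to the junglefowl sequence and remap. If clusters persist, look for a faulty assembly or another variant. If they all disappear, draw that allele.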